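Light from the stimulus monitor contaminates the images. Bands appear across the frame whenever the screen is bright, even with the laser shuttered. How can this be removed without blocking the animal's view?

Shield the gap between the objective and the head, which is the usual way in. Fit a cone of black rubber or blackout fabric around the objective and seal it to a ring on the headplate with opaque putty, keeping it above the eyes. Use black dental cement in future, as clear cement carries light.

Test with the laser shuttered and the screen flashing white. If bands remain, cover the detector housing and joints in turn with black cloth to find the leak.

If that isn't enough, dim the screen, or use blue stimuli with a filter that blocks your emission band. With a resonant scanner, you can also gate the LED backlight to light only during line turnarounds. For existing data, subtract each line's background, estimated from unlabelled pixels.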